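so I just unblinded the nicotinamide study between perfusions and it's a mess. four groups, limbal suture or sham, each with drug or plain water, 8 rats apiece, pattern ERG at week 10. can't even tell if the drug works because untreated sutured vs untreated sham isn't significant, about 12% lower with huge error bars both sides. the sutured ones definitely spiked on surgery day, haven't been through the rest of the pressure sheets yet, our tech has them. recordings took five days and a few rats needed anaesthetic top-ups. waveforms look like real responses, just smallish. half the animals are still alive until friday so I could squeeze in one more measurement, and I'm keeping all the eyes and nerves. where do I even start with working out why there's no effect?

Start with the pressure sheets, today. My bet is the groups didn't separate, which would leave nicotinamide untested.

1. Plot each eye across all ten weeks. Sutured eyes may have normalised after the spike, or shams may have climbed, since loops that merely lie flat can tighten and cause hypertension by weeks three to five. Compare ERG amplitude with cumulative pressure.

2. Check amplitudes by recording day and top-up, since anaesthesia and cooling could shrink and scatter them.

3. Before Friday, measure pressure in both eyes and inspect the loops. Sham loops should be tied with visible gaps above the conjunctiva, so note any lying flat. Repeat the ERG instead only if the sheets show clean separation, using one masked session with groups interleaved.

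4. Get masked RBPMS ganglion cell and axon counts, including fellow eyes, since these can reveal damage and protection the ERG missed.

During today's perfusions, photograph each loop before enucleating.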